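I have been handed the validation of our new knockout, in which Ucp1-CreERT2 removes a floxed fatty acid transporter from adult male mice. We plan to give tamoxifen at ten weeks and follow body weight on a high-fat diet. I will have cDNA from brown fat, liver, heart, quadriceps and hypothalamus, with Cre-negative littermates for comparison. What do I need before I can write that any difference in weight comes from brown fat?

My five tissues leave out the choroid plexus, where this driver can switch on the Ai9 reporter in a small fraction of cells. Whether floxed targets get deleted there is unsettled, so I need to look at ours. I'll cross the driver to Ai9, induce on our schedule, survey organs broadly and name every extra site. Then I'll run genomic PCR for our recombined allele on choroid plexus from treated Cre-positive and Cre-negative littermates. If deletion there could explain the weight difference, I'll try an independent driver before crediting brown fat alone.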